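In at least one colony, the lungs of untransplanted, non-irradiated Rag2-/- Il2rg-/- mice contain a few CD45+ Lineage- CD127+ cells. Some are Gata3-high and RORγt-negative, like group 2 innate lymphoid cells (ILC2s). Unlike mature ILC2s in marrow recipients, they lack ST2 and CD25. These hosts are usually treated as ILC-free, so every Gata3-high cell in this gate is credited to the donor. When donor and host share a CD45 allele, that could inflate donor output or hide a developmental block.

The cells could be immature ILCs, but this is unproven, and they could instead be other cells that escape the lineage panel, or nonspecific staining. Either way, a Gata3-based gate alone does not prove donor origin. Results differ between labs: the population goes undetected by routine staining in at least one BALB/c Rag-/- Il2rg-/- colony.

1. Include untransplanted hosts by default, conditioned in the same way as your recipients.
2. Check your own background. Stain lungs from about three of these hosts beside a wild-type lung for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Include fluorescence-minus-one controls and collect as many events as for recipients. If the Gata3-high gate is populated in wild type and empty in hosts, background is negligible, but keep the control. If host cells appear, count them, note their ST2 and CD25 staining, and follow the remaining steps.
3. If the host cells lack ST2 and CD25 and share the donor's CD45 allele, require both markers on Lineage- CD127+ Gata3-high RORγt- cells, setting gates against untransplanted hosts. This is a workable gate for mature lung ILC2s six weeks after marrow transfer, though its accuracy is unproven.
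4. Treat Gata3-high cells lacking either marker as unresolved, since the gate could also exclude donor cells. Some lung ILC2s in Mir142-/- mice lack ST2, and inflammatory ILC2s induced by IL-25 or worm infection reportedly have little or none.

In competitive chimeras, also include a group given wild-type CD45.1 plus wild-type CD45.2 marrow. Engraftment can favour either allele, depending on conditioning and time since transfer.

Whether the host cells persist and stay negative for ST2 and CD25 after irradiation, transfer or inflammation is unproven, as is the gate's value outside the lung. Repeat the background check for each new colony, tissue or treatment. If host cells carry these markers, recipient counts are near background, or your conclusion depends on marker-negative cells, establish origin with a donor label or by genotyping sorted cells before calling them donor-derived.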